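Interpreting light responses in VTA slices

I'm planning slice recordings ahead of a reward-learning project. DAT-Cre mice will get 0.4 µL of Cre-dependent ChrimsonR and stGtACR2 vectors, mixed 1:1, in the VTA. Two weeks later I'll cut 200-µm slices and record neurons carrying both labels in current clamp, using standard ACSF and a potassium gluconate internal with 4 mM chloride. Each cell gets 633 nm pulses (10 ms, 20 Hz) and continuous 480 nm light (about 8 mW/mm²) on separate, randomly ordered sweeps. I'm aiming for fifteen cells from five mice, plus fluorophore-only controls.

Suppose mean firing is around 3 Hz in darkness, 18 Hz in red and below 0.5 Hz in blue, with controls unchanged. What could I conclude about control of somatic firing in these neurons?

ChrimsonR is a cation channel that opens in red light and depolarises the cell. stGtACR2 is a soma-targeted anion channel that opens in blue light and is essentially insensitive to 633 nm. Red pulses therefore engage only ChrimsonR. Blue light at 8 mW/mm² also opens some ChrimsonR, but that works against silencing, so firing below 0.5 Hz would mean that the large stGtACR2 conductance wins.

Your 4 mM internal puts the chloride reversal potential at roughly −90 mV, which will exaggerate the hyperpolarisation compared with an intact dopamine neuron. For it to have created the inhibition, though, the native reversal potential would need to lie near or above spike threshold. Mature dopamine neurons extrude chloride relatively weakly, but opening somatic chloride channels still normally inhibits them, so I would expect the same direction of effect without dialysis.

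You could conclude that somatic firing is bidirectionally controllable in these co-expressing neurons in slices. Red light raises it about sixfold, to roughly 0.9 spikes per pulse, and blue light suppresses it by more than 80%. The unchanged fluorophore controls argue against heating or other direct effects of light, and the random sweep order guards against rundown. Show each cell's paired responses, grouped by mouse, to confirm that the same neurons respond in both directions across all five animals.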